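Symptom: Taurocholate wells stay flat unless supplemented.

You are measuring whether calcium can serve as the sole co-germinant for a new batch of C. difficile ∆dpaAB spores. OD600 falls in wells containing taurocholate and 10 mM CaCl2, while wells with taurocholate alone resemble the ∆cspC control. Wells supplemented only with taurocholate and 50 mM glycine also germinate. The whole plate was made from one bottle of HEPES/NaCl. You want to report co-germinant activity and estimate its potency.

This is the expected behavior, and you can read it as calcium acting as a co-germinant.

A flat minus-calcium well is misleading when a chelator, or possibly resin treatment, has taken away the low-micromolar calcium that germination itself appears to need. Adding CaCl2 then restores a probable cofactor along with the signal, and the response could reflect either. Here, however, the same spores germinate in the same buffer when glycine is supplied. Any trace requirement is therefore already met, and the taurocholate-only wells are flat because they lack a co-germinant. You do not need a depletion experiment to interpret them.

Proceed with a normal dose response. Hold taurocholate constant, leave out glycine, and run replicate wells from no added CaCl2 through the millimolar range until the response levels off. Divide each trace by its starting OD600, correct for settling with ∆cspC, and plot germination rate against added calcium. Expect a midpoint of roughly 2–5 mM, and report your estimate with the strain, buffer and taurocholate concentration.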